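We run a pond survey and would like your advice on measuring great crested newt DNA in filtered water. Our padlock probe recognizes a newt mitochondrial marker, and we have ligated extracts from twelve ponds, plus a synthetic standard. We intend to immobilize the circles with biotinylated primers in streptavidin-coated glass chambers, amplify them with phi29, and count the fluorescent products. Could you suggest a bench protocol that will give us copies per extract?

Amplify in the presence of 15% PEG 4000, so that each immobilized circle gives about one round, strongly fluorescent spot. A conventional phi29 mix leaves the products splayed on the glass, dim and with several peaks apiece. Some would be tallied repeatedly, and others would vanish, which could make a pond with little newt DNA look empty. Leave out compaction oligonucleotides, which perform much worse alone and do not improve on PEG.

1. Prepare a capture solution of 1 M NaCl, 5 mM Tris (pH 7.5), 0.5 mM EDTA and 0.05% Tween-20. Immobilize the circles in it at 37 °C for two hours, then rinse twice. Resist drying dilute extracts onto the glass, as you would detect only around one circle in a hundred.
2. For every 50 µl, blend 15 µl of 50% PEG 4000 with 27.75 µl of water, 5 µl of 10× phi29 buffer and 1.25 µl of 10 mM dNTPs. Finish with 1 µl of 10 U/µl phi29.
3. Amplify in sealed, humidified chambers at 37 °C for two hours, and rinse twice again.
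4. Label for ten minutes at 37 °C using capture solution supplemented with 10% dextran sulfate and 100 nM detection oligonucleotide, then wash.
5. Acquire a minimum of three fields at 20×. Divide the average count by the field area and multiply by the chamber's floor area.

Run the synthetic standard before spending pond samples. Evidence for 15% is confined to one sort of slide, so set up 0, 10, 15 and 20% and keep whichever gives the most plentiful, brightest and roundest spots. Confirm that the total approaches the circles retained, found by subtracting unbound from input with digital PCR spanning the ligation junction. Serial dilutions should have a log-log slope close to one between about 1 fM and 10 pM, although your chambers may shift that range and some ponds may fall below it.

To reach copies per extract, divide by separately measured ligation and capture efficiencies and by the fraction of extract loaded. Expect capture alone to cost you about half.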